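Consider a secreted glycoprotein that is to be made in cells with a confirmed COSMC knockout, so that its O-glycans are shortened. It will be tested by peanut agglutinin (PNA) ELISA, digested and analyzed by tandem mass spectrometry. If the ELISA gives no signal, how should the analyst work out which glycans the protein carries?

Start from biosynthesis. GalNAc attached to serine or threonine is Tn and adds 203.0794 Da. C1GALT1 adds galactose, 162.0528 Da, to give core 1 at 365.1322 Da. COSMC is that enzyme's chaperone, so deleting it need not abolish the product. Indeed, MS finds minor glycopeptides assigned as core 1 on MUC1 from COSMC-knockout HEK293 cells built to make core 3, while PNA ELISA appears blind to them. Results are not uniform across labs, so each preparation needs checking.

Next, follow the measurement. An ELISA has a detection floor, and a closed search returns only permitted masses. Both can therefore be negative with core 1 present. It follows that both additions must be variable modifications, along with other expected glycans. Because a precursor mass sums all the sugars on a peptide, electron-transfer fragments must also locate Hex1HexNAc1 on one residue.

Will this always uncover core 1? It dependably removes the blind spot in the search settings, but the effect is not established for other proteins or cell types, so there may be nothing to uncover. Search for it by default. Where absence is essential, deleting C1GALT1 is workable, so make that line and confirm its product by MS.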